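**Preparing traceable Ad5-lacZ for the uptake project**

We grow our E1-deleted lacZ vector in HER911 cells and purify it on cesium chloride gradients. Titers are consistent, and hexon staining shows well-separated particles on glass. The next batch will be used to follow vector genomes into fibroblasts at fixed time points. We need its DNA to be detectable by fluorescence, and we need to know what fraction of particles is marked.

1. Choose 5-vinyl-2′-deoxyuridine (VdU). The familiar ethynyl-deoxycytidine (EdC) leaves viral DNA near background in HER911 cells, so even a high-titer batch would probably be almost unlabeled, however thoroughly you opened the capsids.
2. Pair it with acridine orange–6-methyl-tetrazine (AO-6MT). This probe reacts quickly because it intercalates, and standard tetrazine dyes are not dependable substitutes.
3. Test coverslip cultures first, to avoid wasting a batch. Titrate VdU up to 50 µM, look for VdU-dependent signal at viral DNA-binding protein foci, and check yield against untreated cultures.
4. Keep VdU present from 4 hours after infection through harvest, as packaging favors late-made genomes.
5. Bind purified particles to polylysine. Fix with 3% paraformaldehyde for 15 minutes and quench with 25 mM ammonium chloride for 10. Heat opening is unnecessary.
6. Stain hexon in far-red to avoid spectral overlap, then incubate for 4 hours at 37°C in fresh 50 µM AO-6MT in PBS.
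7. Divide probe-positive hexon spots by all hexon spots. Take the threshold from unlabeled particles stained alongside, which reveal the background.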